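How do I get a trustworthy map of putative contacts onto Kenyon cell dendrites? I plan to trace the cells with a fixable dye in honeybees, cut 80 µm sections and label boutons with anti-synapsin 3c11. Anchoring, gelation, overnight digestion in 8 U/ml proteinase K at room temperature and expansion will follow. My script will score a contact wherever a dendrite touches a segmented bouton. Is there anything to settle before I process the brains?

Plan to apply both antibodies again between digestion and expansion, keeping your first staining too. Expanded tissue is generally dimmer, and any bouton edge that falls below your threshold can cost you a contact. People tend to stain once because they expect the protease to leave little to bind, yet a repeat improves the signal. That rests on anecdote, and it isn't established for 3c11 in particular, so spend one brain checking.

The repeat is two days in 3c11 at 1:50, then two days in secondary at 1:250, both at 4 °C. Make four gels: one stained once, one given extra secondary only, one given both antibodies again, and one given both rounds of secondary but never primary. Image them at identical settings and depth, and correct each for its own expansion factor, since swelling dilutes the label.

You want brighter boutons with a dark control. Use both antibodies for your traced brains if that works best, or just secondary if it does equally well. If specific signal doesn't increase, map your contacts with the single staining.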